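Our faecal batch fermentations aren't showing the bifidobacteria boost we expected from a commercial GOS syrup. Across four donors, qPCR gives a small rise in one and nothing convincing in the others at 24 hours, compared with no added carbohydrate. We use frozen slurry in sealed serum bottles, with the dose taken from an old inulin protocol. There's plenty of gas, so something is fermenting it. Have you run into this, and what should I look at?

I'd check the dose first. GOS syrups are often only about 45% GOS by weight, the rest being water, lactose and monosaccharides. Bifidobacteria don't make gas, so other organisms are taking at least some of it.

Use the certificate of analysis to dose 5 g/L actual GOS, alongside purified GOS and a matched free-sugar control. Sample at 0, 6, 12 and 24 hours to catch an early rise. If pH falls below about 5.5, strengthen the buffer or reduce the dose.

If purified GOS also fails, suspect freezing damage or low starting bifidobacteria, and compare fresh slurry from a known carrier.

Before rerunning, check your existing DNA at a tenfold dilution for qPCR inhibition, and express results as copies per mL. Make sure extraction includes bead beating, since bifidobacteria resist lysis.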